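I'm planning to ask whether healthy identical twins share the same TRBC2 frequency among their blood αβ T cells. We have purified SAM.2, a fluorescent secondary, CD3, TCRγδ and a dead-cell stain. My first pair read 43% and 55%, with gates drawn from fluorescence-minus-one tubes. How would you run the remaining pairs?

Validate the stain first, because SAM.2 can miss dim cells unevenly between people, which your controls cannot reveal. Results vary across laboratories, so check yours by co-staining several donors with conjugated anti-TRBC1 (JOVI.1), ensuring the secondary binds only SAM.2.

If double negatives clearly exceed 3% of live αβ cells, try JX1.1 and recheck. Normalizing to single positives leaves bias. Once two clusters separate clearly, count TRBC2+ cells over all αβ cells.

Failing that, report the TRBC1-negative percentage as inferred TRBC2, but only for healthy samples with two clean TRBC1 peaks.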